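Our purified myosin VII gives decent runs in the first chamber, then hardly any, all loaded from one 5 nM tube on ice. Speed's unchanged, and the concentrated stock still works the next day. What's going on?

Most likely you're losing motor to the walls of the tube. At 5 nM there is so little protein that adsorption can remove most of it, while the survivors move normally and the concentrated stock stays fine. I'd consider these causes, in order:

1. The motor is sticking to the plastic. Use low-binding tubes with 0.5 to 1 mg/mL BSA, and dilute from stock just before each chamber.
2. The motor is coming apart after dilution. Myosin VII needs to be dimerized for processive runs, and weak dimers or adaptor complexes formed in the stock may last just long enough at 5 nM for your first chamber. Keep it concentrated until the chamber is ready, then dilute and load immediately. Include about 1 µM calmodulin, plus any other light chains you use, to keep the lever arm occupied.
3. The mix is aging, if the tube also holds your imaging reagents. Glucose oxidase acidifies buffer exposed to air, so add the scavenger and ATP at the last moment.

When runs next drop off, make a fresh dilution in the same aged buffer. If runs return, the problem is the diluted motor, and if they don't, remake the buffer. Then age dilutions with and without BSA for 30 minutes. Rescue by BSA points to adsorption, while no rescue suggests dissociation.

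If the stock is too concentrated to dilute in one step, make an intermediate of a few hundred nanomolar in storage buffer with BSA. Make it fresh for each chamber and use it at once, since weak dimers can come apart at that concentration too.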